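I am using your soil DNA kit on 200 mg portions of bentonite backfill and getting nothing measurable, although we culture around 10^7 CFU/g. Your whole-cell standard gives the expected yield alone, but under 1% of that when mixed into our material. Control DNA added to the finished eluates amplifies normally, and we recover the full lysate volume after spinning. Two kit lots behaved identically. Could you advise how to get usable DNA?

The bentonite is almost certainly adsorbing DNA released during lysis, so try separating the cells first. Your controls argue against inhibition, lost lysate or faulty reagents.

1. Wash each portion gently in 800 µL of 0.12 M sodium phosphate, pH 8, then twice in 400 µL, spinning at 500×g for 10 minutes each time. Spin the pooled supernatants at 10,000×g for 30 minutes and bead-beat only that pellet.
2. Alternatively, block the clay before bead beating with 100 to 200 mM sodium phosphate, pH 8, sterile skim milk at 40 mg/g, or both.
3. Separation doesn't always help and misses attached cells, so compare these by whole-cell spike recovery and native 16S yield. Include blanks, since milk can carry DNA, and a standard without clay, since phosphate can affect column binding.
4. If recovery stays poor, use phosphate and SDS lysis at 65 °C, chloroform extraction and PEG precipitation, or separate the cells on a Nycodenz gradient, accepting some community bias.

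Your counts imply only about 10 ng per portion, so measure by qPCR and pool several lysates onto one column.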